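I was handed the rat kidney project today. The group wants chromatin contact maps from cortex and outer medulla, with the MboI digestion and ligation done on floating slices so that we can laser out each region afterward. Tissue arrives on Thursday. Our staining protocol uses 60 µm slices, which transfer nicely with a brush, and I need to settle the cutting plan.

I should cut at about 10 µm, roughly one nucleus across. A 60 µm slice would handle well but probably digest badly, even if micrococcal nuclease cut it easily. Fixation can supply the strength, so I will start with 1% paraformaldehyde for 4 h at 17°C, which lets thin liver survive 1.2% SDS at 65°C for an hour. The thickness limit comes from mouse liver and may differ in kidney. I will therefore digest a range of thicknesses with MboI itself and see which shift down the gel.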